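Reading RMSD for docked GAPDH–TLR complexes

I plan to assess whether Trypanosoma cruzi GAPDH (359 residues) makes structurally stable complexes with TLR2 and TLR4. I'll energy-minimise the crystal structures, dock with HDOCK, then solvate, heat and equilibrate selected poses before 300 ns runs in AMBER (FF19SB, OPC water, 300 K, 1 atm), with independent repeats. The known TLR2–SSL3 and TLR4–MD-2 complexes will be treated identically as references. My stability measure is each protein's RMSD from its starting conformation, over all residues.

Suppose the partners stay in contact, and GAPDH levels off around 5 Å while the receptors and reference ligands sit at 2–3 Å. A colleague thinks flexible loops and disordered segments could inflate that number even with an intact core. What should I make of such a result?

Because RMSD averages squared displacements, a mobile minority can dominate it. With a core at 2 Å, reaching 5 Å overall requires roughly 15 Å of displacement in 10% of residues, or 10 Å in 20%. Ordinary surface loops in a compact crystal structure seldom move that far, so the colleague's explanation needs a reason for unusually large motion.

The assembly supplies one. GAPDH is a homotetramer, and 359 residues is a single subunit. Its extended S-loop packs against neighbouring subunits, and its two domains are supported by those contacts and normally by bound NAD. If one chain is simulated, as the plan implies, the S-loop can swing or collapse and the domains can shift while each stays folded. Together these motions could readily approach 5 Å, with or without a receptor. SSL3 and MD-2 have not been removed from such an assembly, so identical treatment does not control for this. Docking may also favour the newly exposed subunit interfaces, giving poses that the tetramer could not adopt.

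There is also a limit to the measure itself. RMSD after fitting each protein to itself reports internal change. A rigid ligand can slide across a receptor with low RMSD, while a flexible one can keep its binding site. Continued contact over 300 ns is weak evidence, since even incorrect poses often persist that long.

The 5 Å plateau therefore most likely reflects loop and domain relaxation of an isolated subunit, and establishes neither an unstable complex nor stable binding. The colleague's concern is justified here. Per-residue displacements and separate fits to each domain core would locate the motion, and a matched run of GAPDH alone would show whether the receptor contributes. Docking should use the tetramer unless a monomer is specifically intended. Complex stability should then be judged from interface RMSD, persistent contacts and GAPDH core movement after alignment on the receptor.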